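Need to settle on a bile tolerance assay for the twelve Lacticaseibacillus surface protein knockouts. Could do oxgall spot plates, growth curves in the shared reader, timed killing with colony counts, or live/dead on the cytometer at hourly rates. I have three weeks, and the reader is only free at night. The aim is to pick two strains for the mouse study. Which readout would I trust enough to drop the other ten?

I'd trust timed killing with colony counts. It measures survival directly over several logs and needs no shared equipment. Use oxgall spot plates alongside it as a cheap check on growth in bile.

In week one, test the parent in 0.1, 0.3, 1 and 2% oxgall in MRS buffered to pH 6.5, and choose a dose giving about one log of killing in two hours at 37 °C. If none does, switch to porcine bile, which is usually harsher. Keep the bile lot and growth phase constant.

In week two, run all twelve plus the parent on three separate days. Wash cells, adjust to OD600 0.1, and spot dilutions at 0, 30 and 120 minutes, with bile-free controls. Normalize each strain to its own starting count, and check under the microscope, because clumping in surface mutants can mimic killing. Stationary phase can hide some envelope defects, though it may not in your strains, so if you use overnights, add one exponential-phase run with the dose reset on the parent before dropping any.

In week three, retest the top four from fresh streaks. Take the two with the largest consistent differences from the parent, ideally tenfold or more, and normal growth without bile.

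Overnight growth curves are the better fallback if nothing separates, since they catch subtle lags, although bile can distort OD. I'd skip the cytometer because bile permeabilizes membranes, so staining may not track viability. Keep the other ten frozen, as they could still matter for adhesion in mice.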